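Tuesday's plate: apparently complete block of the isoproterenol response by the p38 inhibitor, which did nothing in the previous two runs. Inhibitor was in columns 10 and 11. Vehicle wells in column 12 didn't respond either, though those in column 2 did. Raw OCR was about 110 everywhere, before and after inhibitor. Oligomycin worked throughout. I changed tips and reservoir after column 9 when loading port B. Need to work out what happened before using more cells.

My best bet is a port B loading failure after column 9. The missing response follows the tip and reservoir change and includes the column 12 vehicle wells, so this plate says nothing about p38. Normal basal OCR and oligomycin responses argue against sick cells or bad sensors.

The possibilities, likeliest first, are:

1. The new reservoir held medium or the wrong dilution. I'll make one fresh isoproterenol mix, with 20% spare, and load everything from it.
2. The new tips didn't seal, or I skipped those ports. I'll check levels in the tips and ports when loading.
3. The ports were loaded but didn't fire. I'll use equal volumes and dispense gently, avoiding bubbles.

If I still have the cartridge and plate, liquid left in port B means failed injection, empty ports with low well volumes mean underloading, and normal volumes point to the wrong solution. I'll also check the raw traces for a clean boundary between columns 9 and 10, and compare any leftover tubes with my dilution notes.

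The two earlier negative runs stand. If I need a third, I'll use part of a plate already planned, intersperse vehicle and inhibitor wells, and protect the isoproterenol from light. Before concluding that p38 is dispensable, I'll confirm that this dose blocks phosphorylation of MK2 or HSP27.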